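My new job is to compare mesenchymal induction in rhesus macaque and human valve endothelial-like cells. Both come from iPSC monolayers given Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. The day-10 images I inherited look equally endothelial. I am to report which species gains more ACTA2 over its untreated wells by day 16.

Those images cannot tell me whether the untreated wells will hold. Cells specified with BMP4 and TGFβ1 can turn mesenchymal by themselves, and unequal drift would masquerade as a species difference. I will rederive both in E6 with only 100 ng/mL VEGF from day 4, continuing that dose in controls through day 16. The evidence covers one human line, and other labs' findings vary, so macaque cells may behave differently. Before comparing species, I will measure yield and confirm that each day-16 control retains PECAM1 and nuclear NFATC1 without markedly gaining mesenchymal transcripts.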